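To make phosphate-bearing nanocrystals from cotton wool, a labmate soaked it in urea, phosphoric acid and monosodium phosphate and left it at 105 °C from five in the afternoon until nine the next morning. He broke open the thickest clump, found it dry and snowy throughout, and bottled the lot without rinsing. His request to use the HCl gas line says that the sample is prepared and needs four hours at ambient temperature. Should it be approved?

It should wait. Sixteen hours probably leaves over half the urea, and such undercured cotton blackens irreversibly almost as soon as HCl gas reaches it. A dry, snowy interior cannot rule that out.

He should resume ventilated heating at 105 °C and track the weight until urea and its labile products have essentially finished decomposing, about two to three days overall. The plateau should lie just above the original dry weight less the urea. Because the tolerable residue is unknown, he should then gas one tuft before risking the bottle.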